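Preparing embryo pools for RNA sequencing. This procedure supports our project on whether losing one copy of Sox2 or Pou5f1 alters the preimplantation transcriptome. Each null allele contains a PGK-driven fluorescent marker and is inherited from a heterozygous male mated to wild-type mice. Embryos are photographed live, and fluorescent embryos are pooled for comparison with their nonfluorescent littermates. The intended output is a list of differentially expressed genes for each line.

1. Set each line's harvest by its host gene's strong zygotic expression, ignoring maternal RNA. PGK does not guarantee an early signal. The marker can appear around the 8-cell stage at Pou5f1 yet stay weak until the blastocyst at Sox2.

2. Provisionally collect Pou5f1 pools as morulae and Sox2 pools near embryonic day 4.5. Dark Sox2 morulae would be about half heterozygous, so using them as controls would shrink real expression differences.

3. Before pooling, image individual embryos beside noncarriers and genotype them to find d, the fraction of carriers detected. This matters because the suggested timings are qualitative and may also reflect fluorophore brightness or maturation.

4. Estimate carrier contamination of the dark pool as (1 − d)/(2 − d), assuming half inherit the allele. Detecting only half the carriers leaves a third of your controls heterozygous.

5. Lyse only when separation is clean and about half the embryos fluoresce, since pooling cannot be undone. If you need Sox2 morulae, process and genotype them individually.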